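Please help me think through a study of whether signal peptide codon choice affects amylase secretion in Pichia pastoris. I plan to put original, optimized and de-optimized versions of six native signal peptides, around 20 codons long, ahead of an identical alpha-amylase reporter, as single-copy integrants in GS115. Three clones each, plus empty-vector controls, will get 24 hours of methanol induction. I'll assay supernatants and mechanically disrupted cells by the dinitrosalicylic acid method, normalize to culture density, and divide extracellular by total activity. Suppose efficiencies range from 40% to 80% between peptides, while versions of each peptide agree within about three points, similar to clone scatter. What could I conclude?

You could conclude that signal peptide identity strongly affects the fraction of active amylase secreted, while synonymous codon choice within these peptides has little or no effect under your conditions.

Twenty codons might seem too little of the gene to matter, but they make up the entire signal peptide, which is exactly what you are asking about. Changing the amino acids in that same short stretch moves efficiency by 40 points, so the assay clearly responds to it. Recoding in either direction stays within clone scatter for all six peptides, making effects much beyond a few points unlikely. For secretion efficiency with this reporter, choose the peptide by its amino acid sequence.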